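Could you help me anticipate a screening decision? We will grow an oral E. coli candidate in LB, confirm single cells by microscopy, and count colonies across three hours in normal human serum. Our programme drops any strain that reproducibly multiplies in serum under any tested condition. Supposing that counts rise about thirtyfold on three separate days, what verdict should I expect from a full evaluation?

Clumps breaking apart can imitate growth, but your microscopy covers that.

Relying on one preparation does catch my eye, since an organism's earlier nourishment can shape its later performance. A probiotic killed after LB can multiply in serum after glucose minimal medium, which appears closer to the gut state. LB alone can therefore grant an undeserved pass.

For that to change your decision, though, the strain would have to pass in LB. Another medium might well change the thirtyfold figure, but your rule is already met whichever way it moves.

Expect rejection. Report final over starting counts for each day, note that the cells were grown in LB, and drop the candidate without further cultures or mouse work.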